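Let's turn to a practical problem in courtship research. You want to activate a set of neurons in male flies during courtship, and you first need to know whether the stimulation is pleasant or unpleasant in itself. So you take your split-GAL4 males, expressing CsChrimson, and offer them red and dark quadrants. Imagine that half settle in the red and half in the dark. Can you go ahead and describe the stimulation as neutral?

You can't yet, because you don't know where those males would have stood without the activation. Flies carrying the effector and an empty split-GAL4, meaning two hemidrivers with no enhancers, can head for red light time after time. If that is your baseline, something is pushing your males back out of the light. Your apparently neutral stimulus may be aversive.

So the decision that matters is which comparison flies you breed. Cross both empty hemidrivers, at matching insertion sites if possible, to the very same effector stock. Could you use the plain empty GAL4 already on your shelf? No, because it can be indifferent when the split version is attracted. Males raised without retinal are helpful, but they don't replace this cross either.

Rear both genotypes alike, feed them the same retinal, and take turns testing them under the same light. Give them thirty seconds to settle, thirty of light, thirty of rest and thirty with the quadrants exchanged. Notice that a fly that likes light simply follows it, so the exchange only deals with position.

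Now count lit minus dark, and divide by the total. Average the last five seconds of the two exposures, giving one number per group. Your effect is the experimental mean minus the control mean. For its standard error, divide each genotype's variance by its number of groups, add the two, and take the square root.

You wanted to claim neutrality, so set a tolerance before testing and require the entire confidence interval to fit within it. Show with an established driver that the stimulation works, too. If the difference is instead reliably negative or positive, you have relative avoidance or approach. Confirm that with a second driver, and search the brain and nerve cord for other labeled cells.

I should add that the evidence for this attraction is sparse, with no established cause or standard size. Plot both time courses, watch your control across days, and trust the baseline you measure.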